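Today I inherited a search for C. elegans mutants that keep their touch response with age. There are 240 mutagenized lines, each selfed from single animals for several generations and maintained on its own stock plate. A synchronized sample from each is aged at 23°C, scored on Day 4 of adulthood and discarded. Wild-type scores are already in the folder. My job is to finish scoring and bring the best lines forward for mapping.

Each score comes from a sample of aged worms that share essentially the same genotype as their stock plate. The measurement tells me which line to keep, so I should ask which animals will actually produce its next generation.

Recovery gets difficult when the Day 4 hermaphrodite is herself the only source of the mutation. She has little self-sperm left, and even mating may give few progeny. For that design I would apply 25 µM FUdR from 48 to 72 hours after egg preparation, return the worms to drug-free plates, and supply young males after selection, because the pulse can improve on mating alone.

Here the scored worms are thrown away, and every line continues on its stock plate. Their late fertility has no bearing on what I recover, so there is no reason to add a fertility treatment. I will score the remaining lines under the existing conditions beside age-matched wild type, confirm promising ones with fresh cohorts, and set up mapping crosses using young animals from the stocks.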